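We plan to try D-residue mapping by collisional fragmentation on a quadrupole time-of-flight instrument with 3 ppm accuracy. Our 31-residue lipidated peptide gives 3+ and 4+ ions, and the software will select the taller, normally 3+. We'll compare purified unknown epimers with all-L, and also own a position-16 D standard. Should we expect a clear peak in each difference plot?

Best answer: People will ask about misassigned fragments, but your accuracy is comfortably inside the usual 10 ppm tolerance.

I'd look instead at letting abundance choose the conditions for a comparison. The setting that gives the most signal can be one at which different samples behave alike.

With higher-energy collisional dissociation of such a peptide, 3+ fragments nicely without revealing the site, whereas 4+ reveals central sites. The mechanism is unknown and the evidence comes from one peptide on one instrument. So I suspect, without being sure, that your plots will show no site and you'll wrongly blame the instrument.

Before running unknowns, select each charge manually and compare your standard with all-L, using about twenty spectra each and several modest collision energies. Normalise to summed matched fragments. A working setting should give a significant gain in doubly charged y15 or y14, from cleavage one or two bonds after residue 16. Try 4+ first, fix whichever setting shows that gain, and don't count on detecting sites near either terminus.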